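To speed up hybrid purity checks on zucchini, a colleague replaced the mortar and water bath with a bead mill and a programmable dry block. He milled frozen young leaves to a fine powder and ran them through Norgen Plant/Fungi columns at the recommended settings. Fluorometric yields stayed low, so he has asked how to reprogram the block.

Most people would extend the 65°C hold, but he should try switching the heat off. With this CTAB kit, heating can reduce recovery whatever equipment supplies it, perhaps because dissolved mucilage hampers column binding. Set the block to 25°C for ten minutes, invert two or three times, and leave the other steps alone. Young squash leaves can give roughly triple the DNA, often cleaner too. The evidence is narrow, so he should confirm this on about ten powders, each divided equally between the two temperatures.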